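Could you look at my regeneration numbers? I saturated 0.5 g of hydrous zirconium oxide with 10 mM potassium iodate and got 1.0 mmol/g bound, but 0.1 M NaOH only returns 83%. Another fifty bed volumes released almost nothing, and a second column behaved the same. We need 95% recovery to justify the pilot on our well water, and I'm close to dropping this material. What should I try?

Don't drop it until you've tested it on your well water. Concentrated pure iodate leaves a strongly held fraction, probably bonded directly to zirconium, that dilute feed containing sulfate largely avoids. With such feed, expect much lower capacity but nearly complete recovery. Sulfate may block those sites, so recovery is less certain if your water has little sulfate or only trace iodate.

1. Load fresh material with your well water to the intended breakthrough, then regenerate as before. Size the pilot from this uptake. Recovery above 95% would implicate the loading conditions.
2. Check your balance, subtracting iodate in the rinse and tubing from the amount bound. Just 8.5 mL of feed would explain the whole gap. If titrating, acidify enough to overcome the NaOH.
3. Soak an existing column overnight in 0.5 to 1 M NaOH and assay the liquid, since stronger base may release trapped iodate.

Run three to five cycles before deciding. Between them, rinse and restore capacity with 0.1 M HCl until outlet and inlet pH match. If only the first falls short and capacity holds, the pilot is still justified.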